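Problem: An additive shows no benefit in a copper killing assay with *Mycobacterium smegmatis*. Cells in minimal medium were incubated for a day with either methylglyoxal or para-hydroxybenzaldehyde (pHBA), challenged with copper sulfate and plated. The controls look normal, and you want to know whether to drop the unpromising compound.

These counts come from cells that met the aldehyde first, and timing can reverse its effect. In *M. tuberculosis*, methylglyoxal sensitizes when added with copper but protects beforehand, whereas pHBA sensitizes 24 hours ahead and appears protective added simultaneously. The protection is thinly documented, and your species may differ. Before dropping either compound, test both schedules side by side at nontoxic aldehyde doses, with time-matched controls. For each, calculate I = log10(combination / aldehyde only) − log10(copper only / untreated). Repeatably negative values mean sensitization, and positive values mean protection.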